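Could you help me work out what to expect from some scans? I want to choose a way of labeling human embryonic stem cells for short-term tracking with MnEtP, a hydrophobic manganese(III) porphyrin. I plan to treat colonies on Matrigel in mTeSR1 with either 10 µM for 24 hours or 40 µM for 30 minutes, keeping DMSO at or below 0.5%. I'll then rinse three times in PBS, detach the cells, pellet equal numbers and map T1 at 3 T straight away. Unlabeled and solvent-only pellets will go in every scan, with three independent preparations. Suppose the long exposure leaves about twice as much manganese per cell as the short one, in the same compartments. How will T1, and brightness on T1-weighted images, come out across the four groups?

Predicting T1 from manganese content borrows a rule developed for small agents dissolved in water: the relaxation rate, 1/T1, rises linearly with concentration. That relies on water reaching the metal and exchanging quickly through the sample. A hydrophobic porphyrin may sit in membranes or vesicles, where its relaxivity can differ from that in solution. However, your two treatments put it in the same compartments, so that difference should largely be shared. Water also crosses cell membranes in roughly tens to hundreds of milliseconds, generally faster than these pellets should relax. Restricted exchange or aggregation could shrink the gap somewhat, but erasing it would take nearly complete saturation, which is unlikely here.

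Heavy loading could also shorten T2 enough to darken the pellet. That would probably require around millimolar manganese or more, or a long echo time. With these exposures and a short echo time, T1 shortening should dominate.

Stem cells are sensitive, so I also considered injury from the label or a day in DMSO. To overturn a twofold difference in loading, it would have to change pellet packing or water content substantially. That is unlikely at these doses, rinsing removes most detached dead cells, and the solvent pellets check the DMSO contribution. Later effects on growth or differentiation matter for tracking, but would not alter an immediate scan.

Expect the shortest T1 and brightest pellet from 10 µM for 24 hours, followed by 40 µM for 30 minutes. Unlabeled and solvent-only pellets should be essentially alike, with the longest T1 and lowest signal. The long exposure should give about twice the increase in 1/T1 over control, which does not mean half the T1 or double the brightness. Purely as an illustration, if controls were 1,500 ms and the short exposure gave 1,000 ms, the long exposure would give about 750 ms.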